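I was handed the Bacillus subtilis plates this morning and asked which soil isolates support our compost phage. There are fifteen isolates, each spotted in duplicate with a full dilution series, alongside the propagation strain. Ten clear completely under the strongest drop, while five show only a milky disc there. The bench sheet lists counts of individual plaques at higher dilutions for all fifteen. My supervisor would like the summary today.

A hasty summary based on the strongest drops would wrongly cast doubt on the five milky isolates. I would have reason to hesitate if their discs faded on dilution without ever giving plaques. Then I would need to measure titre change in broth before classifying them. Here, however, every isolate has plaque counts, so replication is already established and broth cultures are unnecessary. I will list all fifteen as hosts, divide the titre on each by the titre on the propagation strain, and send those plating efficiencies today.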